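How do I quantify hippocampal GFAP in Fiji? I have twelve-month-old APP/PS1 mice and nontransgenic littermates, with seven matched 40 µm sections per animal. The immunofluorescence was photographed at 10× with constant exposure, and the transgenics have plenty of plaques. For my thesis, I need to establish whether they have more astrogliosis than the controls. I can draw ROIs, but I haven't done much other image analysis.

Most people would threshold the image and read off %Area for the entire hippocampus. That alone can mislead, because bright patches around plaques may coexist with fading GFAP elsewhere, leaving a gliotic mouse with a lower score than its control. Get a second number from the same mask.

1. Draw ROIs for the hippocampus, dentate gyrus, CA and stratum lacunosum-moleculare, since subregions can change in different directions.
2. Use a single threshold on all calibrated 8-bit images and record the positive area.
3. Run Analyze Particles with size 1400–Infinity µm², circularity 0–1 and Show set to Masks. Don't use Watershed or Fill Holes.
4. Record the surviving area in those ROIs.
5. Sum across each mouse's sections. Total coverage is 100 × positive area / ROI area, and clustered coverage is 100 × surviving area / ROI area.

Settle the cutoff beforehand on a few images, where it should remove most solitary astrocytes. Report both measures by region, accounting for litter and multiple comparisons. Raised clustered coverage with flat or reduced total coverage suggests focal astrogliosis.

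Published results are mixed, and most show total coverage increasing, so check your overlays and let your data establish the direction.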